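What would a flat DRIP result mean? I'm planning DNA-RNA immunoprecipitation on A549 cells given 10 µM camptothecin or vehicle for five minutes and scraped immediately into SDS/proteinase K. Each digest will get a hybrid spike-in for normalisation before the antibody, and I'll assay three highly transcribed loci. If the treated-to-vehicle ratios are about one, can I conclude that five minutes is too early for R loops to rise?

**Best answer**

Most people would worry about uneven immunoprecipitation, but your spike-in covers that.

Look earlier, where a reversible interaction has to last through lysis. Treatments that open cells can also dislodge insecure components, which then seem never to have been there. Leaf microscopists lose the protein complex ARP2/3 to detergent like this, probably because fixation hasn't fully tethered it.

Your insecure components are hybrids next to drug-trapped topoisomerase I. SDS converts those complexes to permanent nicks, which appear to destabilise the hybrids. A real early rise could thus read as no change.

Allow resealing before you lyse. Keep the five-minute pulse, rinse with PBS, and leave all dishes in drug-free medium for 15 minutes at 37°C. Because your claim concerns timing, also crosslink cells at five minutes for R-ChIP, using inactive RNase H1, to test whether any gain was already present.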